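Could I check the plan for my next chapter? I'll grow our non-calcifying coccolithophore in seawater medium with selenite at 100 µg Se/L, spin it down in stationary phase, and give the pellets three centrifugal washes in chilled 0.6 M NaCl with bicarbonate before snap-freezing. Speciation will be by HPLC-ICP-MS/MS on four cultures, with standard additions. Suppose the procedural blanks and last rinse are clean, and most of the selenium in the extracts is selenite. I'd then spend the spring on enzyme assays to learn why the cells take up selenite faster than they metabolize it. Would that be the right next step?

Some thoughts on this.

What would the enzyme work assume? It assumes that the selenite was inside living cells. So I need to ask how else it could reach the extract.

Could it be leftover medium or contamination? Three washes, a clean last rinse and clean blanks make both unlikely. Could the measurement be wrong? Tandem mass spectrometry and standard additions deal with the main interferences and matrix effects. Could coccoliths hold it? This strain makes none.

But does that mean the pellet has no minerals? No. A dense algal culture draws down carbon dioxide, and its pH can pass 9 by stationary phase. Seawater can then precipitate calcium carbonate, and magnesium hydroxide if the pH climbs further. Added iron can also form oxyhydroxides. Selenite binds strongly to iron solids and can be trapped in the others. All of them would spin down with the cells.

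Would the washes remove them? I doubt it. Cold saline with bicarbonate should leave most carbonate and iron solids intact. The rinse would look clean because the selenite stays bound. Extraction could then release it. Would there be enough to matter? Capturing just one percent of the dose gives a microgram per liter of culture, which could rival the cellular pool. All four cultures would share that bias.

How would I tell the difference? I would split a fresh harvest and give half a brief, isotonic, mildly acidic wash with a chelator, checking that the cells stay intact. I would also take cell-free selenite medium to the harvest pH, age it, and process it like a culture.

So I would hold off on the enzyme assays. I can't say minerals are the cause, but the risk is substantial. If the selenite survives that wash and the cell-free pellet carries little, the spring plan becomes reasonable.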